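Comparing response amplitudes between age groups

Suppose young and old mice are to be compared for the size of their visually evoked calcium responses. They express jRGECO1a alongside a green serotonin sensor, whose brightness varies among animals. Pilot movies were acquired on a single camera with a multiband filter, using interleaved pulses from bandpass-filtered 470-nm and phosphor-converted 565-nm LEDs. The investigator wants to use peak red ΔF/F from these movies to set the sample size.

Those amplitudes are usable only if the red baseline belongs to jRGECO1a. Green sensors barely absorb at 565 nm, but this type of LED also produces light around 425 nm that its bandpass may transmit. The resulting green fluorescence enters the red frames. A steady green contribution G reduces the measured response to ΔF/(F + G), so differences in green expression can resemble an age effect or distort the variance.

Begin by checking the LED's complete spectrum against the filter's transmission in the violet. Then mount a 450-nm longpass in that LED's beam, and compare a green-only specimen with the filter in and out. A loss greater than its ordinary attenuation identifies leakage. No dependable general figure exists for this effect, so each rig needs testing.

If leakage appears, repeat the pilot with the longpass installed and calculate the sample size from the new amplitudes. The familiar correction, F470 − C × F565, where C is the calibrated red-into-green fraction, cannot rescue the old movies. It changes only the green channel and itself requires clean red frames.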